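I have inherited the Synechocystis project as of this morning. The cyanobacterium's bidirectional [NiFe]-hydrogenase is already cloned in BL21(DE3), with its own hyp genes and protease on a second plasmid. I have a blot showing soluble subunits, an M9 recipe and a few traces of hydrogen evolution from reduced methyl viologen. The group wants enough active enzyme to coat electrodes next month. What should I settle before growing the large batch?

A blot cannot tell me whether the active sites are filled, and BL21 takes up nickel poorly. My instinct is to copy a dose from Cupriavidus necator work, but which one? Its soluble hydrogenase, autoinduced in M9, is satisfied by 1 µM even without a permease, and stays level or declines at 25–100 µM. Its regulatory hydrogenase, induced with IPTG, can keep gaining up to 100 µM with a permease present. Results vary among labs and nobody knows why, so I have to measure this for my enzyme.

I will grow three flasks each at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, keeping induction, harvest and lysis identical. For each, I will log cell density and hydrogen evolved per minute per milligram of protein. The smallest dose that reaches top activity goes into the large batch.

If that activity still disappoints, I will try the HoxN1 permease and repeat the series. For the Cupriavidus soluble enzyme, extra metal cannot deliver what a permease does, and it only partly covers for absent HypA and HypB. Both genes stay in my construct.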